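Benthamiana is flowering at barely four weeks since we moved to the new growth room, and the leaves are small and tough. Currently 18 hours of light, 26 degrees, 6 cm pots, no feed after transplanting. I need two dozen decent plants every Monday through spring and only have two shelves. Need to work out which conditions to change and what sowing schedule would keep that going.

Start with bigger pots and feeding, because cramped, hungry plants best explain the small, tough leaves, while long, warm days speed flowering. Use 9 cm pots and give a balanced liquid feed at about 150 ppm nitrogen once or twice weekly, starting a week after transplanting. Aim for 14 hours of light, 22 to 24 degrees and 100 to 150 µmol/m²/s at leaf height. Measure that, as the new lamps may be brighter.

Sow about 50 seeds every Monday, transplant the best 28 at two weeks, and use the best 24 at five weeks. You'll then have two small seedling pots and three potted batches going at once, or 84 plants.

Keep the youngest batch pot to pot, the middle one at 12 cm spacing and the oldest at 15 cm. That takes about 1.3 square metres, with the oldest on one shelf and everything else on the other. Allow another half square metre if infiltrated plants must stay there. If that won't fit, hold transplants in cell trays for their first week and use them nearer four weeks if they're big enough.

If the room settings are fixed, pot up and feed anyway, dim or shade the lamps, and plan on four weeks. Sow now and repot your youngest plants to bridge the gap, since those already flowering won't recover their quality.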